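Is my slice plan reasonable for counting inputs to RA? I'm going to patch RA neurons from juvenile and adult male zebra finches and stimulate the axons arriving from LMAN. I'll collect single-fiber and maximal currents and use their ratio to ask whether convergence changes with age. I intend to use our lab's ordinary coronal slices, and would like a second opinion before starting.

Most people would start with coronal slices for this, and so would I.

The choice of cut needs extra work in a closely related experiment, which is counting the inputs to RA from HVC. There, the customary straight parasagittal slice may yield smaller maximal currents than one angled by 26°, which would make the total strength and the count come out low. Someone doing that experiment should try both cuts in males of equal age and adopt the one that recruits more inputs.

Your axons come from LMAN, though. They reach RA by a different route, and coronal is the appropriate plane for them. The 26° angle concerns the HVC tract, which you aren't trying to stimulate, so it gives you no reason to build a ramp or spend birds on that comparison.

Go ahead with coronal slices for both juveniles and adults. Divide each cell's maximal current by the mean single-fiber current for its age group, and report that as the minimum number of LMAN inputs.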